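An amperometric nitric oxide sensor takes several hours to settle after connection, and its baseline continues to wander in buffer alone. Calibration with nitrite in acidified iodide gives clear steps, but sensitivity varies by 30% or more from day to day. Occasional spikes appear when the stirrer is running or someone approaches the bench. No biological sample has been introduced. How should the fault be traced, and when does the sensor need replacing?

The likeliest fault is a damaged or fouled membrane, with electrical pickup causing the spikes. Several hours of settling is normal after reconnection, so first leave the sensor polarised overnight in buffer, and keep it connected between experiments.

Next, compare the background current with the manufacturer's range. A high, unstable current suggests a leaking membrane, while small, slow steps suggest fouling. Replace the sleeve and electrolyte if the design allows, excluding bubbles. Test in a thermostatted vessel at fixed immersion depth, since temperature changes also cause drift.

For the spikes, switch off the stirrer and nearby equipment in turn, then try a Faraday cage grounded to a single point shared with the amplifier. Noise that persists with a shielded dummy cell implicates the cable or electronics.

Once the baseline is quiet, calibrate on three days at the same temperature and stirring speed, using freshly diluted nitrite and fresh 0.1 M KI in 0.1 M sulfuric acid. Discard yellowed iodide solution. Slopes within about 10% are a reasonable target, though daily calibration remains necessary.

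Replace the sensor if the background stays out of range or sensitivity remains erratic after these checks, a new membrane and 24 to 48 hours of polarisation. A borrowed sensor behaving well on the same rig settles it.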